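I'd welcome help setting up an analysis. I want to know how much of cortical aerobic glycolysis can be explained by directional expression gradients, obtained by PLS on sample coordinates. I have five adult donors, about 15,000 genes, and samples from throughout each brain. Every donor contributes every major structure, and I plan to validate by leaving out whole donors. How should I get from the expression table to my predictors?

One unusual brain driving the result is the usual fear, and your donor holdouts should expose that.

What needs thought is that your measurements reach farther than your target does. It feels natural to trim them to match, yet a gentle local gradient can be easier to identify from the larger pattern it belongs to.

That is probably true of cortex, where expression varies comparatively little. Cerebellum, brainstem and subcortex look likely to swamp the fit, but dropping them risks understating the link with glycolysis.

So give the PLS every structure. Adjust for donor across the whole table, never structure by structure, and predict standardized (|x|, y, z). Cross-validation should suggest about three components. Refit on everything, and take cortical samples alone only when interpolating scores to the surface. Their parcel averages are your joint predictors. Since only one atlas backs the improvement, measure it yourself by bootstrapping the R² difference from a cortex-only fit.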